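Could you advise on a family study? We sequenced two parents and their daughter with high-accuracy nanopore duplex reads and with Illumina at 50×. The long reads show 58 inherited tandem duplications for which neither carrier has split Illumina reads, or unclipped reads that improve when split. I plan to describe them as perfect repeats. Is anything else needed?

Yes. Most such duplications have recognizable junctions that Illumina sequenced poorly, so test that description first.

Assemble each duplicated allele from its own long reads, checking carefully, because consensus errors would distort both measurements below. Find the fraction of read-length, breakpoint-crossing windows that align better to the reference with the duplication added than without it. Then map each carrier's Illumina reads to the allele and count flawless crossings, comparing with supported duplications.

A fraction below 0.3 indicates an uninformative junction. At least 0.5, with under five flawless reads, suggests poor sequencing.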